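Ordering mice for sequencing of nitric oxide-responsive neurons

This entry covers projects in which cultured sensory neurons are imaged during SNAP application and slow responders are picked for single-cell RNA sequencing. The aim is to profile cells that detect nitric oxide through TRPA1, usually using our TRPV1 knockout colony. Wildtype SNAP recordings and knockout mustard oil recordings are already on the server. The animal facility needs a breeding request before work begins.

1. Pilot SNAP in knockouts before ordering, scoring amplitude and frequency. TRPV1 deletion can nearly abolish slow responses despite good mustard oil signals. Evidence is limited and varies by lab and agonist; lidocaine responses largely persist.
2. Include double knockouts, because matching rates suggest you would sequence background cells.
3. Test acute TRPV1 blockade in wildtype cells and PKA/PLC sensitization in knockouts. Preserved and restored responses, respectively, suggest that deletion impaired TRPA1.
4. Budget k/p cells for k responders at pilot rate p, choosing a condition clearly above background. Blocked wildtype cells may require far fewer mice.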